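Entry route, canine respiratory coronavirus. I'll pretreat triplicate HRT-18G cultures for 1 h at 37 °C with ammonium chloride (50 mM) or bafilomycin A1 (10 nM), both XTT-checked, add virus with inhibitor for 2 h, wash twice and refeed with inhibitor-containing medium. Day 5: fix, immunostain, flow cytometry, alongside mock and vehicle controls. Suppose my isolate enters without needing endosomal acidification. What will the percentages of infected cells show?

If entry needs no acidification, the first cells should become infected about equally in all groups. But five days allows several rounds of replication, so the final percentage also reflects virus production, release and spread, and the inhibitors are present throughout.

Both drugs disturb the pH of the Golgi and lysosomes as well as endosomes, and coronaviruses use these compartments for maturation and exit. Five days in 50 mM ammonium chloride is also a considerable metabolic stress. An acceptable XTT result does not show that cells release virus normally, and even a modest loss per round compounds.

To isolate entry, I should restrict the drugs to the entry period, compare with adding them only afterwards, and fix at the earliest time that first-round antigen is detectable. Acid-independent entry should then give values close to vehicle.

As planned, the treated cultures will probably show fewer infected cells than vehicle, with mock at background, even though entry is unaffected. I cannot predict the size of the fall, and it would not demonstrate acid-dependent entry.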